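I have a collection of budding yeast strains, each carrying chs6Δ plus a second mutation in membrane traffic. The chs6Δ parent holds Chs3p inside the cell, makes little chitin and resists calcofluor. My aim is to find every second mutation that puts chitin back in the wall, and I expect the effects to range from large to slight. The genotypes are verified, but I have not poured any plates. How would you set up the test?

Use neutral-buffered synthetic complete medium containing about 50 µg/mL calcofluor. YPD at that dose can hide partial suppressors, while YPD at 100 µg/mL can inhibit trafficking mutants with no extra chitin. Synthetic medium reportedly raises chitin production, which may make weak effects detectable.

1. Per liter, combine 6.7 g yeast nitrogen base, complete supplements, 20 g glucose and 20 g agar in 900 mL. Sterilize and cool.
2. Add 100 mL of sterile 0.7 M potassium phosphate, pH 7.0, to prevent dye precipitation, followed by Fluorescent Brightener 28 to 50 µg/mL. Make matching dye-free plates. Optional YPD plates at 50 µg/mL help distinguish strong suppressors from weak ones.
3. Pilot wild type, chs6Δ, chs6Δ apl2Δ (strong positive), chs6Δ apl6Δ (weak positive) and chs6Δ apl1Δ (control for nonspecific sensitivity). Take the lowest dose that separates the weak positive from chs6Δ while sparing the nonspecific control. The evidence is thin and comes from the YPH499 background, so this calibration matters.
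4. Spot tenfold dilutions of your collection beside those controls. Incubate at 30°C and score on days two and three.
5. Retain strains showing reproducible, dye-dependent inhibition relative to chs6Δ, including those that respond only on synthetic medium.
6. Assay chitin in candidates and doubtful negatives. Extract 35–50 mg of cells in 6% KOH at 95°C for 90 minutes, wash the pellet, and digest with chitinase at pH 6.0 and 37°C for 18 hours. Measure N-acetylglucosamine by the borate and dimethylaminobenzaldehyde reaction at 570 nm against 0–2 mM standards.
7. Calculate nmol/mg as concentration (mM) × digest volume (µL) ÷ cell mass (mg). Normalize to wild type and compare with chs6Δ across independent experiments.

Count a strain as restored only if its chitin rises. Fractionation can then test whether Chs3p itself reaches the surface.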